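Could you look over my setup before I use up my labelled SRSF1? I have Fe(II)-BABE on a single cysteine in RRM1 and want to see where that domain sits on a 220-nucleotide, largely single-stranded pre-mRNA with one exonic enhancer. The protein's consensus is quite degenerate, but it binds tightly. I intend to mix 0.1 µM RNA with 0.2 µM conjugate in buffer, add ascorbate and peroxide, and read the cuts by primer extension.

Add 9% splicing-competent nuclear extract, 1 mM ATP and 20 mM creatine phosphate, and raise the conjugate to 0.9 and 1.2 µM. Bare pre-mRNA gives a permissive binder many incidental places to cut. Extract proteins probably mask these, which can sharpen the map despite some radical scavenging, but your present dose may not withstand their competition. Divide normalized band intensities by those from mock-conjugated cysteine-free SRSF1 in the same extract. The evidence is slim, so run buffer-only reactions alongside and keep whichever condition reproducibly gives higher ratios.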